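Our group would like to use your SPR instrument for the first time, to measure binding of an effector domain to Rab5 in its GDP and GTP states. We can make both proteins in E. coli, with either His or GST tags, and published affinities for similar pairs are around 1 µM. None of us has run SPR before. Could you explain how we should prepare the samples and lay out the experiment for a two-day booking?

I'd capture GST-Rab5 on an anti-GST surface and flow the effector over it, with the GDP and GTP forms in separate channels and GST alone as the reference. Make the effector His-tagged, ideally cleaved, because GST dimerises and would exaggerate the affinity. Biotinylated Rab5 on streptavidin is a good alternative if the capture drifts.

Before the booking, prepare about 0.2 mg of each Rab5 form and 1 to 2 mg of gel-filtered effector. Load Rab5 with a 20-fold excess of GDP or GppNHp in 5 mM EDTA for 30 to 60 minutes at 25 °C, then add 10 mM MgCl2 and desalt. GppNHp avoids hydrolysis during the run, but competes poorly with GDP, so repeat the exchange and check loading by HPLC if you can. Exchange the effector into the running buffer, for which I'd use filtered 20 mM HEPES pH 7.5, 150 mM NaCl, 2 mM MgCl2 and 0.05% Tween 20. Avoid standard SPR buffers containing EDTA, and remove glycerol and imidazole, which cause large signal jumps.

On day one, amine-couple the antibody to a CM5-type chip and capture a few hundred response units of each Rab5 form, aiming for a maximum effector response of 30 to 100 units. Try 0.1, 1 and 10 µM effector at 25 °C and 30 µL/min, with 60 seconds of injection and 120 seconds of dissociation. It will probably wash off unaided. If not, strip with 10 mM glycine at about pH 2 and capture fresh Rab5.

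On day two, run a twofold series from 20 µM down to about 40 nM in duplicate, with buffer blanks, then repeat on a fresh capture. Subtract the reference and blanks, and fit the plateau responses for KD, since the kinetics may be too fast to measure. Expect much weaker binding to the GDP form. If neither form binds, suspect nucleotide loading first. A GST pull-down the week before is a cheap way to catch that.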